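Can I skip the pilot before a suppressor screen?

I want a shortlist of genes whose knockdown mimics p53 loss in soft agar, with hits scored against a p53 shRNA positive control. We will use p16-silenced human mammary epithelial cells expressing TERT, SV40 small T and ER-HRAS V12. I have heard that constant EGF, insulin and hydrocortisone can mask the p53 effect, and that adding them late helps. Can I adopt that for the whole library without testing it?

Leave all three supplements out for the first three days, keeping 10% serum in the cell layer and inducing RAS at plating, then restore them. Constant supplementation lets p53-intact cells form so many colonies that your positive control adds little. The delay separates them, although it has not been proven better side by side.

Since your entire shortlist depends on that gap, run one pilot. Plate one batch each of control and p53-knockdown cells under both schedules, in triplicate on the same day, and commit the library to a schedule that separates them.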